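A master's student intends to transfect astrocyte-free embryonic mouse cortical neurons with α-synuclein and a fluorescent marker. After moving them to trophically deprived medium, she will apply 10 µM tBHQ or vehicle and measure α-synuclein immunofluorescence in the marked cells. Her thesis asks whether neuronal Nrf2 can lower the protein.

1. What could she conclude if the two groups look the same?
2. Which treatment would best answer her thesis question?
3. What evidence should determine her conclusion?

**Answer 1.** Writing "Nrf2 has no effect" would mistake a failed treatment for a failed pathway. These neurons hold Nrf2 under epigenetic repression, and her dose of tBHQ does not detectably reduce α-synuclein even when that repression is removed. It also induces the stress gene Jun and kills neurons. Stress might offset a benefit, or activation might be too weak, but neither explanation is proven.

**Answer 2.** She should de-repress Nrf2 with trichostatin A (1 µM, 8 hours) and then activate it with CDDO-TFEA (250 nM, 24 hours). Together they bring α-synuclein down in an Nrf2-dependent way. Both drugs are required, so merely adding a pretreatment to her tBHQ plan is not enough.

**Answer 3.** She needs to see higher Nrf2 mRNA after trichostatin A, for which 16 hours works, and induction of Hmox1 and Nqo1 after both drugs. Alongside α-synuclein, she should record Jun and survival, with single-drug and Nrf2-knockout controls. She should credit Nrf2 if the reduction disappears in the knockout, and adopt the treatment if her neurons are unharmed.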